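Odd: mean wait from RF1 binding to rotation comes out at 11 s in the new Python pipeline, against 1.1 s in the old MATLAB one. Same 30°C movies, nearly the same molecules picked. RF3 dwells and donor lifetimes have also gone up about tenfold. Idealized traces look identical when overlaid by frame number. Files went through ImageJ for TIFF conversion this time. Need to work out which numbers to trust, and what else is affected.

Almost certainly the frame interval is wrong in one pipeline, probably Python. Identical idealizations by frame, with every duration up tenfold, put the error in the conversion to seconds. ImageJ conversion can lose timing metadata, and a fallback of 1 s per frame on 100 ms movies would give exactly this.

I'll provisionally trust 1.1 s, then check the original acquisition log or timestamps, since MATLAB could have a hardcoded value too. I need the actual frame-to-frame interval, including any alternating excitation, compared with the value each script uses. If the mean wait is 11 frames at 100 ms, that settles it. If both scripts load the same interval, I'll look for a fit or export still in frames but labeled as seconds.

Assuming Python is wrong, all its dwells and bleaching lifetimes are tenfold too long, and its rate constants, including on-rates, are tenfold too low. FRET values, occupancies and ratios of rates from the same pipeline are unaffected. Cutoffs specified in seconds will have shifted, which might explain the slightly different picks, so I'll rerun everything converted this way rather than just rescale it. I'll also make the frame interval a required input with no default.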